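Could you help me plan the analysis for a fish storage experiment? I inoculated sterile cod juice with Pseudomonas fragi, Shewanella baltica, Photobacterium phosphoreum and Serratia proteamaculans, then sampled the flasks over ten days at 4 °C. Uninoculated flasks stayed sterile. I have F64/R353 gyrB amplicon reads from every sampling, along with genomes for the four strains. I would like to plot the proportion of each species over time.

An ordinary gyrB count will do. These primers need extra care when Firmicutes are present, because many give most of their reads from the paralogue parE and are undercounted unless both genes are summed. Your four strains are all Proteobacteria, which yield only gyrB with this pair.

Extract the gyrB amplicon region from each genome, assign your quality-filtered reads to those references, and divide each species' count by the sample's total gyrB count. Plot those proportions against storage day. Sequencing a known mixture of the four strains will reveal any ordinary amplification bias.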